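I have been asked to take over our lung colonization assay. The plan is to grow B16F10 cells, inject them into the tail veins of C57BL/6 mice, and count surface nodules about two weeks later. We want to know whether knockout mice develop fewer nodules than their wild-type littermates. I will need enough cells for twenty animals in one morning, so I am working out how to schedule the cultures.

The easy way to get that many cells is to let a few dishes fill up, and I would think nothing of a black pellet from a melanoma. But B16F10 cultures pellet black at about 80–100% confluence, and in one stock, at least, black cells injected intradermally make smaller day 12 tumors than gray to white cells. That has not been established for the tail vein. Still, sparse culture is a cheap precaution.

I will first split at 50–60% confluence, seed 1.5 × 10^6 cells in 8 mL per 10 cm dish, and split about daily for 3–5 passages after thawing. No dish gets past 80%, or roughly 6 × 10^6 cells, so I need extra dishes. At harvest I want a pale pellet and at least 95% viability.

If a culture turns black, a good viability count will not persuade me to use it, and I will try another vial first. If our stock proves black even when sparse, confluence will be my guide. I am booking the mice around a fresh thaw and subconfluent harvest.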